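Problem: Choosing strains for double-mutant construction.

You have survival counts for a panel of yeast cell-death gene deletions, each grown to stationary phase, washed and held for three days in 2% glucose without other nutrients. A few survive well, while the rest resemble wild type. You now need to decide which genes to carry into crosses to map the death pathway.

Retest the apparently unprotected strains at the lowest fully lethal glucose dose before dropping any. Although it kills wild type no further, 2% (110 mM) can conceal about three logs of rescue, leaving real participants off your map. Titrate wild type to find where killing levels off with colonies still countable, or start at 10 mM if you cannot titrate. Run the panel there and at 110 mM, and compare log10(mutant survival / wild-type survival) between doses, with confidence intervals. Carry forward deletions that protect at either dose, and assay the double mutants at both.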